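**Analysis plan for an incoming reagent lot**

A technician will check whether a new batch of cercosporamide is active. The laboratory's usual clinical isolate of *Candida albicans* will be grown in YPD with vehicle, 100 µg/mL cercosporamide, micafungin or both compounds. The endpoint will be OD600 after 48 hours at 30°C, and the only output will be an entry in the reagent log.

The planned pairing is a valid positive control. Cercosporamide misleads with terbinafine, which it fails to enhance in one clinical isolate in YPD despite the hypersensitivity of laboratory *PKC1* deletion strains. That question requires staurosporine, followed by genetics. Here the partner is micafungin, with which cercosporamide works, and no claim about other drugs is intended.

Growth with both compounds will be divided by growth with cercosporamide alone, then compared with micafungin growth divided by vehicle growth. If the first ratio is clearly lower, the technician will log the batch as active with micafungin.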